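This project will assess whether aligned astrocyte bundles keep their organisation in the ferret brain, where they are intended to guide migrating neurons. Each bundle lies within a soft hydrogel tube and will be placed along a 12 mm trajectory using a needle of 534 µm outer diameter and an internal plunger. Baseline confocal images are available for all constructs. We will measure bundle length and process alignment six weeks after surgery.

**Delivery requirement.** We will interpret shortening as remodelling only after showing that bundles arrive undistorted. Brain can be forced into an uncovered needle on the way in, buckling the bundle against the plunger. Neither careful release nor loading level with the tip removes this risk. All needles will therefore carry a closed jacket that is torn open at depth.

**Preparation.** Jackets will be about 20 mm of polyurethane tubing, with a 559 µm bore and 686 µm exterior, leaving a grip above the skull and exposed shaft beyond. One end will be closed with a bag sealer and its seam trimmed to 0.5 mm. Three cuts through the seam, in line with the tubing, will release air and ease tearing. We will adjust these in gel until jackets enter intact and open under light tension.

**Surgery.** Each construct will be loaded with its deep end at the tip before the sterile jacket is fitted. The surgeon will open the dura, reach final depth, clamp the needle, and lift the jacket with forceps to break it. Needle and jacket will then come out while a separate support keeps the plunger still.

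**Validation.** The approach rests on a few unquantified observations of axon grafts in rats, so its transfer to ferrets and astrocytes must be checked. A few animals will be euthanised directly after placement. Because thin sectioning can dislodge the core, we will take slabs about 2 mm thick holding the whole path, incubate for about a week per antibody, clear them, and image by multiphoton microscopy. Length, alignment, and cell distribution must resemble baseline, however sound the hydrogel looks. Otherwise, we will revise delivery before continuing.

**Analysis.** Six-week measurements will be expressed relative to each construct's baseline and reported beside the immediate values, since safe arrival does not guarantee persistence. Interpretation of host scarring will allow for the roughly 150 µm that the jacket adds to track diameter.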